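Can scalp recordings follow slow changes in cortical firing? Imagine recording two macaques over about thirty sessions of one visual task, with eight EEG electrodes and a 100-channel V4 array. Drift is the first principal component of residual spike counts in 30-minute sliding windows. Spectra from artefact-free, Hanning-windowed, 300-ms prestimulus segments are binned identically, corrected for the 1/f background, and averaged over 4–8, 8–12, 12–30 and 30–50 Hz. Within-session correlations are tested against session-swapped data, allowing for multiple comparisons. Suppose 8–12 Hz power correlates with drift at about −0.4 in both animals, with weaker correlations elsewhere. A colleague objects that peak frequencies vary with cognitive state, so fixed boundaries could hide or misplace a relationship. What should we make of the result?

Let's picture the monkey's session. It repeats one task, growing more or less alert and motivated, and we sample it at the same waiting moment before each stimulus. Its alpha peak may wander, but probably by only about a hertz, since it never switches tasks.

Could that wandering hide or misplace the relationship? A 300-ms segment gives a nominal resolution of about 3.3 Hz, and the Hanning window spreads a rhythm over roughly 5 Hz. A small peak shift therefore changes our band power only gently. To misplace the effect, the rhythm would need to move several hertz or sit near a boundary, and we would then expect a comparable correlation in the neighbouring band, of opposite sign if power were crossing over. Instead, both animals show weaker correlations elsewhere. Imperfect boundaries might dilute an effect, but we have already detected one.

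The monkey also tires and becomes sated, so both signals could simply follow elapsed time. Swapping sessions preserves any such stereotyped trend, along with the smoothing, so exceeding that null shows session-specific covariation. Shared arousal may well drive it, which still lets EEG serve as an index.

Provided the correlation clears that test, we should accept that scalp power around 8–12 Hz moderately tracks slow V4 drift, sharing roughly 16% of its variance. The negative sign depends on orienting the principal component consistently. Our colleague's point limits claims about exact frequency boundaries or absent effects in other bands, but it does not overturn the finding.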